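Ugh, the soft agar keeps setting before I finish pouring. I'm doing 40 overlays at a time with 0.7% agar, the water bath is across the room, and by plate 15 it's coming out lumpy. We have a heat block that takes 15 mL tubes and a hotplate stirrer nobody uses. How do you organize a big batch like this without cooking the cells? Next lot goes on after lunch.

Keep the agar hot at your bench and add the cells only seconds before each pour. Your agar is most likely cooling toward its setting point, around 40°C, once it leaves the bath, so the heat block is your best fix.

1. Before lunch, set the block to 50°C and check it with a thermometer in a tube of water. Put the plates out to reach room temperature, or warm them at your incubation temperature, since cold plates set the overlay before it spreads.
2. Melt the agar completely, until there are no specks when you swirl it. For 40 overlays at 3 mL each, make 150 mL, and hold it in the bath at 55°C.
3. Dispense 3 mL portions into warm, sterile 15 mL tubes. Fill the block and leave the rest in the bath, fetching refills in a beaker of bath water.
4. Label the plates and lay them out in order. Set up cells and phage in separate tubes at room temperature, staggered in groups of ten if adsorption time matters.
5. Working one tube at a time, tip the agar into the cells, roll briefly to mix, pour immediately and tilt to cover. Common hosts such as E. coli tolerate those few seconds well. For a heat-sensitive host, use 45 to 47°C.
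6. Leave the plates level for 15 to 20 minutes before inverting.

If the block holds too few tubes, use the hotplate as a bench water bath. Stand the agar bottle in a beaker of stirred water at 50°C, with the water above the agar line, and pipette from it as you go. Keep a thermometer in the water because hotplates overshoot, and change pipettes if agar starts setting inside.

Pour one test plate first. If it's lumpy straight from the block, the agar probably wasn't fully melted. Reboil it or use a fresh bottle, because holding it at 50°C won't dissolve the lumps.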